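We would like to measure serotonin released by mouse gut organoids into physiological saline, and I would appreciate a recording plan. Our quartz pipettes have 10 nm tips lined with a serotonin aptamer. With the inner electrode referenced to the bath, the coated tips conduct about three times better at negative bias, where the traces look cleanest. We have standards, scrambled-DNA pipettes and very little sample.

Make your readout the smaller current, near +0.5 V. The cleaner negative trace may hardly register serotonin.

The reason is that an expanding aptamer layer has both a lower charge density and, probably, a higher ion permeability. At positive bias, each increases the current. At negative bias, the diluted charge reduces the current's magnitude while easier ion movement restores it.

1. Confirm that your tethered aptamer expands, for example by a frequency drop on a quartz crystal microbalance. If it contracts, expect the positive current to fall instead.
2. Before spending sample, collect complete sweeps of blank and standards in your collection saline. Cancellation is not guaranteed, so inspect both polarities.
3. Plot I/I_blank − 1 at +0.5 V against concentration. Saturation can come well below the solution dissociation constant.
4. Dilute the samples into the responsive range with the same saline and read them from that curve.
5. Verify that log10(|I(+0.5 V)|/|I(−0.5 V)|) becomes less negative with serotonin and that the scrambled pipettes do not respond.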